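Cells can lie scattered on the well floor after a two-day migration assay. They have crossed the porous membrane above and then let go. Counting only those clinging to its underside misses them, so a drug that weakens attachment can seem to block migration. Whenever measurement requires staying attached, detachment masquerades as absence.

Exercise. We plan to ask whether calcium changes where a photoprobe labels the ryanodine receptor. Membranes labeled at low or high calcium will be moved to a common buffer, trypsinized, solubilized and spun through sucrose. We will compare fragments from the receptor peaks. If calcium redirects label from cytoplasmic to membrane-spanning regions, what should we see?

Solution. Fragments, like cells, are counted only if they hold on, and the upper gradient corresponds to the floor. If the newly labeled region detaches, the peak will simply lose label, and relocation will look like inhibition.

The digested receptor can indeed sediment normally while shedding a large, heavily labeled membrane fragment, probably because of detergent. Only one such fragment is known, so check your own digests. At both calcium levels, label with and without competitor and analyze every fraction and the pellet. Identify competable bands by mass spectrometry, since labeled calcium pump may accompany them, and total each fragment's signal. Finally, compare with labeled, purified receptor digested and loaded directly.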